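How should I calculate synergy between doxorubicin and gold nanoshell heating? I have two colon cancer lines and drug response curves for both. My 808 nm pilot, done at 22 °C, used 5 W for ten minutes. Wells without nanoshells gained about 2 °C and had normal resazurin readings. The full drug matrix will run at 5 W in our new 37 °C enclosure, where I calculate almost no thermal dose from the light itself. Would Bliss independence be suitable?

Bliss is a reasonable model, but 5 W will probably damage your cells without any nanoshells once they are in the enclosure. Your score would then mix laser injury with nanoshell heating, and if few cells survive, there will be no room to detect synergy.

Going from 22 °C to 37 °C can lower the tolerated power about three- to fivefold, which would put your ceiling near 1–1.7 W. A dose calculated from bulk warming can miss this entirely. One possible reason is that the monolayer gets hotter than the probe shows, which matters much more when you start only a few degrees short of the damaging 41–45 °C range. Neither the explanation nor the factor is well established, so measure your own ceiling first.

1. Irradiate both lines in the enclosure, without drug or nanoshells, at 0, 0.5, 1, 1.5, 2 and 2.5 W. Keep your final plate, fill volume and ten-minute exposure. The lowest settings matter most, since a series beginning at a third of 5 W could miss the safe range.
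2. Read resazurin 24 hours later. Viability is (irradiated − blank)/(unirradiated − blank), with controls kept in the enclosure equally long. Add cell counts and a death stain, as staining alone misses cells that have disappeared.
3. Take a setting below where the more sensitive line starts to decline, and confirm at least 90% viability in three independent runs.
4. Establish a nontoxic nanoshell dose separately. After loading and washing, check untreated, laser-only, nanoshell-only and combined wells. Viability should fall only in the combined wells.

Then run the matrix, including wells with drug and light but no nanoshells. Bliss predicts a surviving fraction equal to survival with drug alone multiplied by survival with nanoshell heating alone. Survival below that suggests synergy. State your irradiance in W/cm² and your initial temperature, because the wattage will not transfer to another rig.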